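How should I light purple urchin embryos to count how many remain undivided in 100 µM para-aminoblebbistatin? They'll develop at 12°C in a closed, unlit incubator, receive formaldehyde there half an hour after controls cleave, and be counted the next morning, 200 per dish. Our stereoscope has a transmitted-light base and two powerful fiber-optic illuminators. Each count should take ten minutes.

A long, bright look at a drug-treated sample raises the question of whether looking will change the drug's effect. With this inhibitor, 5–7 minutes of intense white light can set living embryos cleaving again, probably by inactivating it, and that would lower your undivided count.

But furrowing takes a living cell with working myosin. Yours will spend their arrest in darkness and be fixed long before they reach the stereoscope, so its lamps cannot make them divide.

Use whichever lighting shows the outlines best, including both illuminators at full power. Spread the embryos in a single layer, roll any ambiguous ones over, and take the full ten minutes.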